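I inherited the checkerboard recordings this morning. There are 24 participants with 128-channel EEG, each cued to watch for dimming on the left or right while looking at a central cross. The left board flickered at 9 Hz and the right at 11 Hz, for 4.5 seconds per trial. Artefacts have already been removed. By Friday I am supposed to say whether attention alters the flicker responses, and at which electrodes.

My instinct is to pool conditions and take each board's strongest contralateral electrodes. That isn't circular, but it assumes the change sits where the response peaks. An attention effect can lie ipsilaterally, where I would never have looked. I don't know how common that is, and contralateral gain is possible too, so I need a cluster-based permutation test across the scalp.

I'll detrend and Fourier transform the last four seconds. From the trial coefficients F, I'll get evoked power, |mean(F)|², and phase coherence, |mean(F/|F|)|, then make everyone's attended-minus-unattended maps, separately by board and measure.

Next come paired t-values. Adjacent electrodes passing p < .05 with matching signs get summed, and my neighbours must connect across the midline. I'll randomly sign-flip whole participant maps 2,000 times and keep each run's largest absolute sum. With four tests, an observed cluster needs p < .0125 against that distribution.

One thing could fool me. Spontaneous alpha is stronger ipsilateral to the attended side, and both tags are in that band. When I plot the difference beside the two condition maps, I'll also check that it peaks narrowly at the tag relative to nearby bins.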